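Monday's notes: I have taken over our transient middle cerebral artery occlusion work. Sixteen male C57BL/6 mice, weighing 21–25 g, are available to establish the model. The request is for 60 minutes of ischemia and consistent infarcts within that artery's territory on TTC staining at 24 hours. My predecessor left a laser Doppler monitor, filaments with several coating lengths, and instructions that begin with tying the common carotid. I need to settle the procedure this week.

I will drop that first instruction. Closing the carotid deepens ischemia, but about half of these mice have no basilar connection to the posterior cerebral artery. In them, even a temporary tie can infarct the hippocampus and thalamus and roughly double the lesion.

An open carotid is not enough, though. A long coating can still cover the posterior artery's origin, and pterygopalatine collateral flow can leave ischemia shallow and variable. I must deal with all three. Entering through the common carotid would save 10–15 minutes but sacrifice the flow I need.

With approved anesthesia and analgesia, I will work in this order:

1. I will loop a suture around the hyoid tip at the stylohyoid attachment and retract gently rostrally.
2. I will ligate and divide the occipital artery, then draw the posterior digastric belly laterally to see the pterygopalatine artery and avoid nearby nerves.
3. I will tie the external carotid twice distally and cut between the ties.
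4. I will put a releasable tie on the pterygopalatine artery.
5. Tensioning the stump sutures to control bleeding, I will insert a 0.23 mm filament with a 1.5 mm coating.
6. When Doppler flow falls sharply, I will secure the filament at the stump, leaving both common and internal carotids untied and unclipped.
7. At 60 minutes, I will withdraw it, close the stump, and release the pterygopalatine tie.

If flow falls by 80% or less, I will recheck filament position and the tie. My endpoint is 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume, which should be around a quarter of the hemisphere.

The evidence is slim and other labs report mixed results, so I will inspect posterior sections, whose injury Doppler would miss. Damage there means reviewing coating length and carotid patency. My own pilot will determine group sizes.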